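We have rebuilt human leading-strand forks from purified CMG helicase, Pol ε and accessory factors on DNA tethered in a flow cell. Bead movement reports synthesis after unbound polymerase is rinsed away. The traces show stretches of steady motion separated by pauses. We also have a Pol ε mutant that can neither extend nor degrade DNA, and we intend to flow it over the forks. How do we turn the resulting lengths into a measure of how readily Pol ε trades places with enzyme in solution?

A fork moving at speed v stops spontaneously at rate k₀ or suffers displacement at rate k_ex·c, where c is mutant concentration. Distance is speed multiplied by lifetime, so

L_dead ≈ v/(k₀(c) + k_ex·c).

Writing k₀(c) matters most. Added polymerase may bind and stabilize the helicase, lowering k₀. Comparison with buffer alone therefore mixes two opposing effects, and runs can even grow.

Active enzyme should offer the same stabilization, but synthesis continues after a seamless swap, giving L_active ≈ v/k₀(c). Using each condition's own speed,

v/L_dead − v/L_active ≈ k_ex·c.

Measure both at matched concentrations, alongside buffer. Equal lengthening suggests noncatalytic stabilization, and shorter mutant runs suggest exchange. Score uninterrupted runs, ending each at a pause of at least three seconds below one tenth of mean speed, and omit unresolved lengths from fits.

Rapid replacement after dissociation can also extend active runs, but cannot push mutant runs below the buffer baseline. Check it in bulk with saturating mutant, where normal growth up to the unchallenged total length favors replacement. Helicase binding remains an inference, so test whether the mutant prolongs unwinding without active polymerase.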